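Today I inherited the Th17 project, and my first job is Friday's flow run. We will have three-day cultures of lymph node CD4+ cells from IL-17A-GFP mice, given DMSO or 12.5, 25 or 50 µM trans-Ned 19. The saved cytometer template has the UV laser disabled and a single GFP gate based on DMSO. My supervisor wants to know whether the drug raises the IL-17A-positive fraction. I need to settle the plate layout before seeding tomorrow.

Cells loaded with trans-Ned 19 can look greener without making any GFP, even when the UV laser is disabled. Our template could therefore give me a tidy, repeatable dose response from background alone. I will add wells of nonreporter CD4+ cells with DMSO and with 12.5, 25 and 50 µM drug, activated, washed and acquired just like the rest. Each will supply its own gate at the 99.5th percentile. On Friday, I will judge the 25 µM reporters only against the 25 µM negatives, and likewise for every other dose.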